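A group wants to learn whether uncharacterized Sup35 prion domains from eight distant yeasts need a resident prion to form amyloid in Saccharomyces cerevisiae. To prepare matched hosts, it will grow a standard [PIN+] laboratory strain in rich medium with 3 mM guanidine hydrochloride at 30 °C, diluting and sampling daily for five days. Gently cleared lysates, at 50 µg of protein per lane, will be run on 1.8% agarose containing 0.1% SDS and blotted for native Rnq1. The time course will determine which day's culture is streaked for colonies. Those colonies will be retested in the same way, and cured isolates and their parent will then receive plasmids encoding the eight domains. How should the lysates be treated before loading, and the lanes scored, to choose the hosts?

What must the sample treatment preserve? Rnq1 prion polymers survive SDS at room temperature but dissolve on boiling. Unheated samples should therefore give a slow smear for [PIN+] and only monomer for cured cells, whereas boiling everything would erase the distinction.

Could clearing remove the polymers, or guanidine fail to cure them? Gentle clearing should retain them, which the untreated parent will verify. Guanidine inhibits Hsp104, and five days of repeated dilution should allow ample divisions to lose the seeds. Might a late culture hide a few uncured cells? Yes, but retesting colonies grown without guanidine handles that.

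Can I count on a cured lane showing monomer? That has not been established with this antibody and these lysates. Native Rnq1 is not abundant, and its soluble form might degrade, diffuse or be retained poorly during blotting, even with 50 µg loaded. A cured sample could then look blank, just like a failed extraction. A good parental smear would not distinguish them, and retesting the same way could repeat the error.

How can I avoid relying on that band? A boiled aliquot on ordinary SDS-PAGE shows cheaply whether the lysate contained intact Rnq1, whatever its original state.

What would I do, then? I would incubate lysates in sample buffer with 2% SDS for about ten minutes at room temperature, load them unboiled, and score loss of the smear rather than appearance of monomer. My two precautions would be the untreated parent on every blot and that boiled aliquot for each candidate host. I would streak the earliest smear-free culture and keep colonies with no smear but total Rnq1 comparable to the parent's.

I am fairly confident that cured isolates will appear within five days, though less sure that their monomer will be visible on agarose.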